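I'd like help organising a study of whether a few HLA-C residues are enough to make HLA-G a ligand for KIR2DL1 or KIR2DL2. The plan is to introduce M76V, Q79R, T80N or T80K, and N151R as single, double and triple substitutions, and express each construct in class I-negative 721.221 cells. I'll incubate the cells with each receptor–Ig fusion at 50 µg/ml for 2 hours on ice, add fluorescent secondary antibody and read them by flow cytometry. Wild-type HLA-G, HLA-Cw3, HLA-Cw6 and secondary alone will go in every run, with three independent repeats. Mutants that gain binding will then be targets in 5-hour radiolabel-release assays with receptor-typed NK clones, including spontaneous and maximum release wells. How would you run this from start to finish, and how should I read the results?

If I'm a mutant HLA-G molecule, my first hurdle is folding with β2-microglobulin and peptide. Could these substitutions strand me inside the cell? They occupy largely exposed positions and come from HLA-C, which shares my fold, so serious damage is unlikely. Missing protein would also hardly create receptor-specific binding. Matching W6/32 staining will make my negatives interpretable.

Once on the surface, I spend two hours on ice with little internalisation, and cold washes keep me there. Then I face five hours at 37°C, continually replenished by my cell. Here an NK clone might recognise me through LILRB1, or sense the HLA-E my leader peptide supplies through NKG2A. That could mask KIR inhibition, but receptor typing and the wild-type comparison address it.

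So I'd run the plan as designed. I'd sequence the constructs, sort stable transfectants for matched expression, stain, wash cold and read promptly, comparing background-subtracted median fluorescence in live cells. Cw6 should bind KIR2DL1, Cw3 should bind KIR2DL2, and wild-type HLA-G neither. I'd expect any KIR2DL1 gain among T80K combinations and any KIR2DL2 gain among T80N combinations, probably helped by M76V. For killing, I'd choose clones carrying the relevant KIR but lacking NKG2A and LILRB1, include parental targets, and titrate effectors. Specific lysis is (experimental minus spontaneous)/(maximum minus spontaneous), with spontaneous release ideally below roughly 20% of maximum. The smallest substitution set that gains binding and protects beyond wild type, reversibly with KIR blockade, is sufficient. Binding without protection suggests an interaction too weak to inhibit.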